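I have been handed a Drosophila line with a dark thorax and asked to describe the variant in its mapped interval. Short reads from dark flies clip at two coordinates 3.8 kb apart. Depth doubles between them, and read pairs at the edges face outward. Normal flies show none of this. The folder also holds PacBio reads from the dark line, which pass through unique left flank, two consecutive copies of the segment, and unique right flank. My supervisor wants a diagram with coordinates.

My first question is whether these coordinates are places where the chromosome really changes. I would doubt that if I had only short reads. When a line carries sequence that the reference does not, the aligner may park those reads on a small matching repeat and trim off the rest. I could then see a crisp cluster, exclusive to dark flies, at a perfectly normal site.

But the PacBio reads settle the location. They enter through unique DNA, traverse both copies and leave through unique DNA, so I can see the whole allele on single molecules. Both clusters sit at the ends of the duplicated unit, and the depth and pair orientation agree. Nothing is left unexplained, so I have no reason to amplify each site or rebuild the reference.

I will make the usual call of a 3.8 kb tandem duplication. I will take its boundaries from the split reads and draw two copies head to tail. The caption will describe it as associated with the dark thorax, since I have no functional evidence.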